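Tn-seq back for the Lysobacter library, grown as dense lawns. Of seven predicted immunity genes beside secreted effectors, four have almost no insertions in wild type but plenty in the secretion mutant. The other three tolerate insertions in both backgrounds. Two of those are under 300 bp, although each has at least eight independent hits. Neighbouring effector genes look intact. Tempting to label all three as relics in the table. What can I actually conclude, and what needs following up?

I can't call them relics. The four depleted genes are strong immunity candidates, needed when secretion is active. For the other three, I can only write "no secretion-dependent fitness defect detected under these conditions". Eight independent hits makes poor coverage unlikely, provided they are well spread.

I should first replot insertions in the central 80% of each gene, comparing normalised reads and orientation between backgrounds. Terminal hits may leave function intact, and counting sites alone hides partial depletion.

If the tolerance holds, these explanations need checking, likeliest first:

- The effector may be silent or poorly delivered on these lawns. I'll check by RT-qPCR or secretome analysis, adding dilute medium and a competitor.
- Another immunity protein may cover the loss. I'll search for paralogues, including orphans, and delete them together.
- The effector may spare Lysobacter even without immunity, yet kill other bacteria or fungi, which a lawn of kin can't reveal. Or I may have paired the wrong genes, which structure predictions should help check.

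The direct test of toxicity is inducible expression of each effector in E. coli, in the appropriate compartment, with and without its partner. Then I'll compete effector and immunity double deletions against wild type and the secretion mutant, restoring immunity to show rescue. The four hits need that confirmation too.

If a secreted effector harms E. coli but spares kin, I'll use E. coli as prey, with and without the immunity gene. That attacker must still secrete but lack its other antibacterial effectors, whose killing would mask rescue. I'll reserve "relic" for loci with evidence of decay, such as frameshifts or truncations.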